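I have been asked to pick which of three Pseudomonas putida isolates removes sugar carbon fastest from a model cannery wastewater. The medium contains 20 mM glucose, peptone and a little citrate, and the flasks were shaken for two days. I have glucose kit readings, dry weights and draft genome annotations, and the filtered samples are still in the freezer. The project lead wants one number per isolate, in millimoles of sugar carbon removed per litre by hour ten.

Most people would multiply the drop in glucose by six, and that was my first thought too. But aerated pseudomonads can oxidize glucose to gluconate outside the cell. The kit would count that glucose as gone while all six carbons were still in the wastewater. My number would only be a ceiling, with the truth possibly near zero.

Searching the genomes will not settle it. Burkholderia with no annotated glucose dehydrogenase can leave about a third to nine tenths of its glucose as gluconate, depending on the colony variant, and use it only later. That range rests on one species in one medium, so I must measure my own isolates.

1. I will gather uninoculated medium and filtrates from early growth through stationary phase. If samples are sparse around glucose depletion, I will repeat the run, since each isolate's gluconate could peak at a different hour.
2. I will assay glucose and gluconate enzymatically in the same samples and check for 2-ketogluconate.
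3. I will calculate S = glucose + gluconate + any 2-ketogluconate, in mM. Net sugar carbon consumed is 6 × [S(0) − S(t)] mmol/L. If a flask held 2 mM glucose and 13 mM gluconate, that would be 30 mmol/L, whereas glucose alone would suggest 108.
4. I will plot each compound and S against growth, use replicate scatter to decide when S first falls, and judge exhaustion from S.
5. I will check that the dry weights are plausible given the carbon removed, counting peptone and citrate. Some consumed carbon will have been respired or secreted as other products.

The gluconate measurement matters most, because it could reverse the ranking. If oxidation products prove negligible throughout growth, the kit readings will do. Until then, my column heading is "glucose disappearance" and I cannot pick a winner.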